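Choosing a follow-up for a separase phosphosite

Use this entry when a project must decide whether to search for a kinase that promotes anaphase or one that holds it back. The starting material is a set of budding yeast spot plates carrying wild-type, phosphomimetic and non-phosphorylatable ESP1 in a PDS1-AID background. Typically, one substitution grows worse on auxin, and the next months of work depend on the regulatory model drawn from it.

Poor growth on these plates can come from too much separase activity. Auxin leaves some securin, probably enough to activate separase but too little to restrain it. Treating the strain as a null can therefore invert your kinase model.

1. Compare centromeric wild-type ESP1 with empty vector at 25°C, with and without 500 µM auxin. This shows what a known increase does.
2. Proceed only if the extra copy worsens growth on auxin. Rescue or no effect leaves the next step unsupported.
3. Call sicker alleles more active and healthier alleles less active, because excess activity is limiting growth.
4. Pursue activating phosphorylation if the mimic hurts and the non-phosphorylatable allele helps. The reverse pattern suggests inhibition.
5. Leave pds1Δ interactions out of the decision, since both substitutions can aggravate the deletion.
6. Check the more active allele for premature spindle elongation before screening kinases. This assay has been tried on few alleles, and substitutions only approximate phosphorylation.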